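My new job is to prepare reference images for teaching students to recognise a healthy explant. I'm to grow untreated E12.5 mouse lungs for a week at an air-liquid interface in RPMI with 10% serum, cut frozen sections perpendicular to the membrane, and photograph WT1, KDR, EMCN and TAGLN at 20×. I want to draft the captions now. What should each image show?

I'm about to describe cultured tissue from my memory of embryos. But a healthy cell needn't carry its usual labels in new surroundings. If I caption WT1 as "a continuous rim", students will learn to discard good cultures, and I'll waste weeks hunting for the perfect specimen.

What little is known says to expect familiar patterns from TAGLN and EMCN, as from ACTA2 and POSTN. KDR is unreliable even though the endothelium persists. WT1 won't dependably outline any surface, and switching to ALDH1A2 won't help. Nobody knows why, and I can't predict whether the signal will be absent, patchy or misplaced.

So the captions must wait for several independent cultures, stained beside fresh E14.5 lung. I'll illustrate health only with markers that reproduce. Unless WT1 surprises me, its caption will read: "Mesothelium not assessable. A missing outline does not by itself indicate damage or poor technique."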